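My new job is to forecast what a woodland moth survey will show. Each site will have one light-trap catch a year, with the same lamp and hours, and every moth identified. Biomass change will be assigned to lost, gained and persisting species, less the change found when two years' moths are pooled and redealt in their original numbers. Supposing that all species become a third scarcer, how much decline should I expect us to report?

I should first ask what the randomisation leaves untouched. Anything held fixed in simulated data gets counted as background, even if it is the thing being measured. Here the yearly numbers are held fixed, and they carry the decline. A redealt later catch will have a third fewer moths and, on average, a third less biomass. After subtraction I should expect about zero. That follows from arithmetic, so using a lamp won't save us from announcing that the moths are doing well.

I'll propose taking the baseline from single catches. Each gets split at random in two, the size of one part drawn from a Poisson distribution with a mean of half the catch. The partition between parts, run both ways, becomes lag zero. The same parts then serve for the between-year comparisons, each against its counterpart, and decline appears as a departure from lag zero.

I can't assume that this captures all the noise in light trapping. The evidence that halves behave like real replicates is thin and comes from small suction-sampled grassland plots, and splitting cannot reveal the effect of weather on catches. I'll ask for duplicate traps at a few sites and compare their partitions with those from split catches, at matched sample sizes.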